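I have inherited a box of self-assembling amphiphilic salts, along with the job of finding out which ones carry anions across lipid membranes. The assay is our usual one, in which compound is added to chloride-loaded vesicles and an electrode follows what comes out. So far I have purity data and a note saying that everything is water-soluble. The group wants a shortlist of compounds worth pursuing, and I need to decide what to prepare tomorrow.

Solubility makes water tempting, but such salts can look inactive by electrode from plain water while transporting from DMSO. I will make 5 mM stocks in neat DMSO, add them directly to stirred vesicles, and run matched blanks. Any aqueous negative gets a DMSO retest. Still, 95:5 water/ethanol can match DMSO in a pH-gradient assay. Nobody knows why the outcomes differ, and experience varies among labs, so I will compare all three solvents at one dose on one vesicle batch. My shortlist will state each stock's solvent and concentration.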